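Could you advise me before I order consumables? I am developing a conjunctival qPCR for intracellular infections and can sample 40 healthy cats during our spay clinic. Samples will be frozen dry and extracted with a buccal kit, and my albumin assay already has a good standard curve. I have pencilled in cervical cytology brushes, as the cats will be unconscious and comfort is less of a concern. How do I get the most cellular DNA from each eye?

Change your main order to small flocked swabs. Even in unconscious cats, expect albumin to appear two to three cycles earlier than with cervical brushes, or around five times the DNA. A rougher head helps dislodge cells, but those count only if they are picked up and later released. The small swab probably also sits better in the conjunctival sac.

Buy some brushes too, since that expectation rests on narrow evidence and your clinic lets you test it.

1. Toss a coin for each cat to decide which eye is swabbed, and brush the other.
2. Drop cats with inflammation or a positive infection test. For 80% power you need about 8 × (SD/difference)² + 2, so 28 will detect one cycle if the differences have an SD of 1.8.
3. Extract everything alike, run albumin duplicates and look for a 3.3-cycle shift on tenfold dilution.
4. Compute brush minus swab Ct per cat, check normality and apply a paired t-test. Raise (1 + efficiency) to the mean difference for the yield ratio.

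Leave claims about diagnostic sensitivity until you have compared infected cats.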